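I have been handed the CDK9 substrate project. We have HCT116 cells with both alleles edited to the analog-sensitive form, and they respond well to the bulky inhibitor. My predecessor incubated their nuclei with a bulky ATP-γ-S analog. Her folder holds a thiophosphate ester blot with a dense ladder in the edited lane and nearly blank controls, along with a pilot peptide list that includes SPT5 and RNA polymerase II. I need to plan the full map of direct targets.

Do these nuclei label well enough? A knock-in can respond to inhibitor yet label too weakly for mapping. If the blot were faint or known substrates were missing, I would express extra analog-sensitive CDK9 and confirm that it binds cyclin T. But the specific signal is already strong, and the pilot recovered established targets. Extra kinase would add work and risk nonphysiological labeling.

I will use the line as it is, with at least two replicates. I will keep sites found in every replicate and absent from both controls: wild-type nuclei with analog and edited nuclei with ordinary ATP.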